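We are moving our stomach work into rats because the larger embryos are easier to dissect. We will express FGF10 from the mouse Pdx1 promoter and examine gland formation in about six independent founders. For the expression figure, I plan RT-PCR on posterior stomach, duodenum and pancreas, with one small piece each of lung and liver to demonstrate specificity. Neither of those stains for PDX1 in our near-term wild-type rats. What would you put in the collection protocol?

A blank lung lane could lead you to declare the construct gut-specific while an unsampled lobe is expressing it strongly. In mice, this promoter and cargo can be expected to malform the lung in approximately half of founders, sometimes sparing all lobes but one. The likely reason is that FGF10 sustains early lung cells with weak Pdx1 activity. Those cells normally lose PDX1 long before term, so your staining would miss them. The mouse evidence is slim, and you will need to test whether rats behave alike.

1. Draw up a list of foregut organs that could respond, guided by FGF10 receptor expression and knockout defects. Put lung first, and treat liver as untested.
2. Stain those organs for PDX1 at their bud stages in wild-type rats, with exposures long enough for faint nuclei. Match by morphology, since rats develop later than mice.
3. Harvest founders shortly before birth, because a lung defect could kill newborns. Keep every candidate organ, and inspect lungs for overgrown lobes and unusually distant terminal branches.
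4. Take the left lung and each of the four right lobes as separate specimens, reserving RNA and fixed tissue from each. Do this for every founder, even if you must economize elsewhere.
5. Run RT-PCR specific to the transgene, then hybridize sections from several depths. The source may be a tiny cluster whose secreted product reaches much farther.
6. Fill the negative lanes with tissues from nontransgenic littermates. A healthy-looking lobe in a carrier may have had earlier exposure.
7. Score founders individually. If the rate were one half, six would give a 1 − 0.5^6, or roughly 98%, chance of at least one case. Repeated cases argue against an integration accident.
8. Double-stain for FGF10 and PDX1. Late PDX1 in affected lobes would support persistence of early cells, although the fragment may also lack repressor elements.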